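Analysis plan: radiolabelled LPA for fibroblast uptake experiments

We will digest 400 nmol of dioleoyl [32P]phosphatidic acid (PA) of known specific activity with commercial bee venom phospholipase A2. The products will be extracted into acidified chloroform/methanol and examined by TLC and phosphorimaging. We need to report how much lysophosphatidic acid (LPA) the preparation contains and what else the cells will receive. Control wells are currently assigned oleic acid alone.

Yield will be based on LPA recovered, and composition will be checked independently of 32P. Commercial bee venom enzyme can convert some LPA to monoolein, probably through contaminating phosphatase. The label then enters the aqueous phase as phosphate, leaving unlabelled monoolein in the chloroform. Complete loss of PA and a single radioactive spot would therefore establish neither yield nor purity. The evidence for this reaction is qualitative, with no established typical extent, so we will test our own lot.

1. We will run a pilot time course with a no-enzyme control. If available, glycerol-labelled PA will be included to keep dephosphorylated products visible.

2. We will count the input and both extraction phases. Aqueous LPA will be re-extracted into butanol so that it is not mistaken for inorganic phosphate.

3. We will calculate the dephosphorylated fraction as f = (digest phosphate counts − control phosphate counts) / input counts. If all PA passes through LPA, the products before extraction losses will be 400(1 − f) nmol LPA, 400f nmol monoolein and 400 nmol oleic acid.

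4. Because neutral lipids crowd the front in phospholipid solvents, we will develop a second plate in hexane/diethyl ether/acetic acid (60:40:1) and stain it with primuline. Standards will be monoolein, diolein and oleic acid. Diolein in the digest would suggest that PA also loses phosphate.

5. If monoolein accumulates, we will reduce the digestion time or enzyme dose, or obtain purer enzyme. LPA for the cells will then be isolated by preparative TLC and rechecked by staining, since oleic acid wells cannot control for monoolein.

6. We will divide recovered LPA counts by the PA's decay-corrected specific activity, which the surviving LPA retains.

The stock will be recorded as crude LPA containing oleic acid and possibly monoolein. We will call it LPA plus oleic acid only if phosphate release and monoolein are both negligible.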